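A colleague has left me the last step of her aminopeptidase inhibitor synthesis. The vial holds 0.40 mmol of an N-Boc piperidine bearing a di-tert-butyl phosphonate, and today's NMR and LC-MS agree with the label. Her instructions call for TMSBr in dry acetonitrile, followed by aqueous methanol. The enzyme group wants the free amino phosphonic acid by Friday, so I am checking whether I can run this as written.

What leaves the phosphorus decides whether the emerging amine is at risk. With diethyl esters, TMSBr produces ethyl bromide, which can alkylate nitrogen even at room temperature without base. For those I would include mercaptopropyl silica and triethylamine.

These are tert-butyl esters, so there is no source of ethyl bromide. They depart as tert-butyl bromide or isobutene, much as the Boc group's own tert-butyl does, and neither should appreciably alkylate a piperidine here. I can follow her procedure without additives.

I will dissolve the material in dry acetonitrile under nitrogen, cool it to 0 °C and add 3.2 mmol of TMSBr dropwise, venting through a bubbler in the hood. It can then stir at room temperature until a quenched aliquot shows that both esters and Boc have gone. After evaporation, an hour in aqueous methanol will hydrolyze the silyl esters.

I will dry the product, confirm it by mass and NMR, and establish its salt content so that the enzyme group uses the right formula weight.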